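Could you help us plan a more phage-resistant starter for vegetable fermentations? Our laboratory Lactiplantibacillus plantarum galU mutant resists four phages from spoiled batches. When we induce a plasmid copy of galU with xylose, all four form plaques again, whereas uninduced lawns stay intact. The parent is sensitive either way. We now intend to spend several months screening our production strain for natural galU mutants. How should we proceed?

Most people would take the induced plaques as confirmation and begin screening. However, xylose both switches on your plasmid and supplies a sugar to a sugar-metabolism mutant. If it restores infection by itself, your target is unconfirmed, and resistance might fail in a sugary brine. A pathway map showing no bypass cannot exclude this, nor can a bulk assay showing no polysaccharide recovery, since traces of receptor may support plaques. Evidence for such rescue comes from qualitative work in another species, so check yours first.

1. Plate the parent, the mutant with empty vector and the complemented mutant side by side, with and without your usual xylose dose. Empty vector in the parent is no substitute.
2. Spot tenfold dilutions of all four phages, which may respond differently. Calculate efficiency of plating as the titer on the test strain divided by the titer on the parent on the same medium.
3. Read the empty-vector mutant on xylose first. If it stays resistant while the complemented mutant becomes sensitive, credit galU. If it is partly rescued, credit only the additional gain.
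4. If both are equally sensitive, the test says nothing about complementation. Repeat it with the native promoter or a non-sugar inducer.
5. Inspect the uninduced plates too. Promoters leak, and rescue there supports complementation provided the empty vector gives none.
6. Test the plain mutant with galactose, glucose, fructose, sucrose and your vegetable juice. If you add glucose to repress the plasmid, give it to the control strains as well, because it can alter infection too.

Begin screening once the gene is confirmed and resistance holds in the juice. Rescue by a sugar would mean that resistance depends on the medium, although the mutation could still be its cause. Until then, report that plaques returned in the induced strain and that a xylose effect remains possible.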